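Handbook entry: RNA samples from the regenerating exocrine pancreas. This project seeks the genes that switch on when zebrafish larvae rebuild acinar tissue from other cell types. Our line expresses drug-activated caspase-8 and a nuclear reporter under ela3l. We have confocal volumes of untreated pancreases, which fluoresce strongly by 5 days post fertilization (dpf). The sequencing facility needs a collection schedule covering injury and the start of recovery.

The usual approach is to ablate once the reporter is bright, but treatment at 5–7 dpf leaves several percent of this rapidly dividing tissue. Your libraries would then partly describe survivors multiplying.

1. Apply 5 µM AP20187 from 7 to 9 dpf, after developmental proliferation drops. This matters most, because immature cells probably escape earlier treatment by expressing caspase only after washout.
2. Collect at 0, 2, 4, 6 and 8 days after washout, to cover a pause of about four days and the regrowth that follows.
3. Image siblings given EdU for the preceding 48 hours. Divide treated volume by age-matched control volume to allow for growth, and count nuclei, since debris also fluoresces.
4. Approve batches at days 2–4, when clearance has caught up. Require almost no reporter-positive cells, especially EdU-positive ones, and reduced ela3l and trypsin by qPCR. Otherwise, try starting later.
5. Stain for carboxypeptidase A to locate the few spared ela3l-negative cells. They probably drive recovery, but attributing it to them requires permanent lineage tracing.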